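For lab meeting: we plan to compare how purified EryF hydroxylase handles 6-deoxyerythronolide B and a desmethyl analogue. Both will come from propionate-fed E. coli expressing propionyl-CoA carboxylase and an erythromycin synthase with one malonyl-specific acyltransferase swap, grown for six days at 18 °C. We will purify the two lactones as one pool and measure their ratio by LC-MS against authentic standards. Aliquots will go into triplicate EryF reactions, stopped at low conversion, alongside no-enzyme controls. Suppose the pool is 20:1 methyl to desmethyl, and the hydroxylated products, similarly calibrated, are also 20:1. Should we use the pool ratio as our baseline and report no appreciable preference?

We have two substrates competing for one enzyme, so at low conversion the product ratio equals the starting substrate ratio multiplied by the ratio of their kcat/Km values. A 20:1 pool giving 20:1 products therefore implies a specificity ratio near one, provided the pool ratio describes what EryF actually encountered.

We might be surprised that a synthase with a malonyl-specific swap gives mostly the methyl compound. Precursor supply, imperfect acyltransferase selectivity and unequal recovery could all shape that mixture. But they all act before we measure the purified pool, and aliquots of that same pool go into the reactions, so none of them biases our baseline. With purified enzyme, there is also no continuing synthesis or cellular uptake to shift it.

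Could the two compounds simply respond differently in the mass spectrometer? They could, but we calibrate both substrates and products against authentic standards. Hydroxylated material carried over from the culture or formed without EryF would appear in our no-enzyme controls. Both lactones share a tube, so they see the same active enzyme concentration, electron supply and impurities.

We should also ask whether the abundant substrate crowds out the scarce one. It does occupy more enzyme, but both compete for the same free enzyme, and the relationship holds even at saturation. Depletion could drag the product ratio toward the pool ratio and hide a preference, but we stop at low conversion. Nor can the minor substrate have been quietly exhausted, since matching ratios mean that both were converted by the same small fraction.

None of these leaves a material risk of a hidden preference. We should use the measured pool ratio as our baseline and report no appreciable preference in kcat/Km under these conditions, within the precision of our triplicates.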